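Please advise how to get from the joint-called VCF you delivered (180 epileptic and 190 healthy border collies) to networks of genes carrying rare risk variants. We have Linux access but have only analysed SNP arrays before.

I would run gene-level rare variant tests, then feed the scores into Hierarchical HotNet.

1. Clean the VCF with bcftools. Split multiallelic sites, normalise, set genotypes with depth below 10 or quality below 20 to missing, and drop sites over 10% missing. Relax the depth cutoff if coverage is modest.
2. Check sex, duplicates and principal components in PLINK with --dog, as for arrays. Build a kinship matrix from pruned common SNPs.
3. Annotate with Ensembl VEP, matching the assembly in the VCF header.
4. Keep loss-of-function and missense variants below 5% frequency across all dogs, with 1% as a sensitivity check.
5. Run SMMAT in the R package GMMAT, including kinship and any batch covariates, because relatedness creates false hits. Require about five carriers per gene, and check the QQ plot for inflation.
6. Map genes to one-to-one human orthologues with BioMart, since human interaction data are much richer.
7. Run Hierarchical HotNet on all tested genes' -log10 p-values, using STRING interactions scoring at least 700 and 1,000 permutations.
8. Inspect the driving variants in IGV, then genotype them in independent dogs.

If you use HotNet2 instead, score only network genes with a false discovery rate below 0.5, or the top 20 if fewer pass, because long lists add false positives. This may not carry over to Hierarchical HotNet, but check which genes survive that shortlist if your modules are full of weak hits.

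With 370 dogs, expect candidates, and possibly no significant network. Pathway-level burden tests are a simpler fallback. Run a single-variant mixed-model GWAS too, because risk alleles can be common within a breed.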